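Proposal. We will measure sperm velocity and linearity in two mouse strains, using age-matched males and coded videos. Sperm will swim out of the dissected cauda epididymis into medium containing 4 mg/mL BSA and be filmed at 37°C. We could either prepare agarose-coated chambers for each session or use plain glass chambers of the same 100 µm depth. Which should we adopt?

Review. Observer bias would be the usual objection, but coding the videos deals with it.

Tracking cells beside a wall does raise the possibility that some will be anchored and scored as poor swimmers. That becomes serious when the cells have a surface that the blocking protein fails to protect. Fresh ejaculated mouse sperm are such a case: most stick to glass despite albumin, probably because of accessory gland secretions, and need a coating validated on fresh ejaculates.

These sperm, though, come directly from the epididymis and never meet those secretions. They are the preparation for which albumin works, with only a few percent attaching. Coating would add labour for little gain. Use plain glass, keep the stated BSA, and track as usual.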